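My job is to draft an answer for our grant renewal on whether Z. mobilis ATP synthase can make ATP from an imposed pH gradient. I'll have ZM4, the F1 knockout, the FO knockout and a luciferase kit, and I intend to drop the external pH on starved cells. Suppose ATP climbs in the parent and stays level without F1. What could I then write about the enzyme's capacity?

Any capacity figure would come from parent minus knockout, so everything rests on whether the knockout is otherwise normal at making ATP. I can't assume that. Starved ZM4 lacking F1 manages only a weak fold increase even on glucose, and glycolysis doesn't need the synthase. Protons might be leaking through unpartnered FO and disabling enzymes, or the cells might just start with more ATP. Neither explanation is established.

Could I use the FO knockout as zero? Its fold increase on glucose is about normal, but it still gains ATP after acid, and I don't know what I'd be subtracting.

So I'll starve the three strains together, split each suspension, and give one portion acid and the other 5 mM glucose. I want absolute ATP per biomass on both sides of the pulse. If a knockout climbs less on glucose and tops out below the parent, it's an impaired blank.

The renewal gets unsubtracted curves and no capacity figure. If the rise vanishes without F1, my wording will be "consistent with gradient-driven synthesis by the enzyme."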